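An assay favours any sample rich in a trait that raises its score, whether or not that trait is under study. Consider ranking bacterial surfactants by the halos that colonies make on oil-sprayed agar. Mobile molecules make wide halos. A strain with a more active extract may rank lower, probably because its poorly soluble product remains beside the colony.

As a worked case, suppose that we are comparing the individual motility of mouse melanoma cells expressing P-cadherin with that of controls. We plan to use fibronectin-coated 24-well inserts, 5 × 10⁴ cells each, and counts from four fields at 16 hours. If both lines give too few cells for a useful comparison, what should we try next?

This score, too, depends on escape from the starting point, and so favours whichever sample is less tied down. The cell layer stands for the colony, and cadherin binding for poor solubility, although the mechanisms differ. Adding cells and hours would give the stickier line more opportunity to clump on top, yielding healthy counts and perhaps a false defect. Such conditions can reverse the apparent effect of L1CAM in prostate cancer cells, probably through adhesion. Whether they do so here needs checking.

The next step is therefore to count whole membranes and add inserts, while lowering the seeding to about 2 × 10⁴. Sample both lines at 4, 8 and 16 hours, staying below their doubling time, and choose the earliest countable point at which most cells are still alone. Include 2 × 10⁵ at the same times. Similar test-to-control ratios would argue against a crowding effect, whereas a shift means reporting both and preferring the sparse estimate.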